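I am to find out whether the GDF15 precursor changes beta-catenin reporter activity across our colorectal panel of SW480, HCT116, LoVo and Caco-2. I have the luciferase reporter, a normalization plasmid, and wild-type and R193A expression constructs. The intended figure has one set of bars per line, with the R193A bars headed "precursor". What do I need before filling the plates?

First I must compare C-terminally tagged wild type and R193A in every line's medium, using a reducing blot probed for the tag. The mutation tilts secretion toward precursor in my first three lines, without necessarily abolishing mature protein, and Caco-2 still produces a mature-sized band. A reporter response could therefore come from either form. Lysates won't help, since even wild type is nearly all precursor there. Where the band persists, I'll first try scanning the full precursor for possible backup sites. I'll head bars "precursor" only for lines with negligible mature protein from the mutant.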